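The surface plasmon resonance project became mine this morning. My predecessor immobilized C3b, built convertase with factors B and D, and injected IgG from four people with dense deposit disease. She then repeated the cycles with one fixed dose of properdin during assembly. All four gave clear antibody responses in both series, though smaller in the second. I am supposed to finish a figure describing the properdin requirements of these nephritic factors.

What do these sensorgrams establish? They show that some binding survives one dose. Both properdin-independent and properdin-inhibited antibodies can give a reduced but obvious response, so I cannot label the figure yet.

The labels must come from convertase survival in serum. I need two-step rabbit erythrocyte lysis time courses, using equal parts patient and normal serum, with C5 blocked during assembly. One arm gets Salp20, at 6.25 µg/mL of undiluted serum, to block properdin. Once each arm's control has decayed to background, I will express lysis relative to its normal pool and apply a cutoff three standard deviations above the healthy mean. Independent antibodies pass in both arms, dependent ones only without Salp20, and inhibited ones only with it. Comparing our IgG in normal and properdin-depleted serum will check those assignments.

Then the chip can contribute. I will run 0, 0.5, 1, 2, 4 and 16 µg/mL properdin, subtract C3b-only responses, normalize to zero properdin, and fit the half-inhibitory concentration. Even ELISA values are provisional, so this instrument needs its own functionally typed comparators.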